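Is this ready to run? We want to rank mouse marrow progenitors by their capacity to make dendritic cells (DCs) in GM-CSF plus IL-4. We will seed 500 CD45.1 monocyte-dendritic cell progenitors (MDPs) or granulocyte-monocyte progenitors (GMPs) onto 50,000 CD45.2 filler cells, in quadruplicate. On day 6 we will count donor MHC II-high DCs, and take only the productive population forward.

The obvious concern is that filler-derived DCs will contaminate the counts, but your congenic marker separates them. What I would change is the single early test that decides who stays in the project. It rewards speed while claiming to measure ability. Rats learning to take nicotine offer a warning: some show no preference for the drug lever in early training but develop one once doses require more presses, so an early cut excludes real learners.

Your day-6 count is such a cut, and the GMPs are the likely casualties. You could rank them as poor producers before their production has properly begun.

With GM-CSF alone, MDP-derived DCs peak by about day 7, whereas GMP-derived DCs, mainly CD32b-positive, peak after the second week. Maximum GMP yield therefore calls for a three-week culture. Added IL-4 may change this, so treat the lag as something to test. Seed enough wells to count both populations on days 7, 14, 17 and 21, include a GM-CSF-only arm, and refresh half the medium every three to four days. If the lag persists with IL-4, donor DC numbers should climb late in the GMP wells. Rank each population by its own highest count.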